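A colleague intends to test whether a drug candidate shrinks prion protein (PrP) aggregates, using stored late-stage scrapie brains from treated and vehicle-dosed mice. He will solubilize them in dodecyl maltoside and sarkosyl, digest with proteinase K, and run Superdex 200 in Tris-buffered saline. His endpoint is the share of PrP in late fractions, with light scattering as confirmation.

This endpoint could reward a drug that shrinks nothing. Prions of at least one mouse strain, handled this way, are retained on the column and elute late while still sedimenting as large multimers. A change in the late share could therefore reflect altered sticking. Detergent matters too, since less of it in the sample means less PrP gathering near albumin. Scattering is no safeguard, because micelles produce a strong peak in that region.

He should keep the detergent-to-tissue ratio constant and inject a matched detergent blank. Above all, he should run loads and late peaks from both groups on 4–48% iodixanol gradients at 200,000 × g for 1 h at 4 °C, including 15–665 kDa standards and matching sample density to the gradient top. Published sizes are inconsistent across labs, so his own vehicle group must supply the baseline. Slower sedimentation would support shrinkage, provided shape and density are comparable.

I would approve the study with the sedimentation profile of each animal's load as its primary endpoint.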